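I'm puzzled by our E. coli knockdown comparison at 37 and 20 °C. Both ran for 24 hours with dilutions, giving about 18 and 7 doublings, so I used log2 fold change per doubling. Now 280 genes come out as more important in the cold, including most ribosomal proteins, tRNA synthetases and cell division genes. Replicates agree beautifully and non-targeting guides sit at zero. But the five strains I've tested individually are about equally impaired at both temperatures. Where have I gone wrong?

The likeliest problem is the division by doublings. It assumes that guides keep depleting steadily, but strong ones can hit a floor set by low counts, background reads or cells that escape knockdown. A guide that bottoms out at minus six in both arms scores minus 0.33 per doubling at 37 °C and minus 0.86 at 20 °C, so it looks 2.6 times as important in the cold. That would explain both the core essential genes on your list and your individual strains. Good replicates and centred controls won't reveal it, because the bias is reproducible and zero divided by anything is still zero.

To check, plot the raw log2 fold changes against each other, with 37 °C on the x axis, and highlight the 280 genes. Equal fitness costs should give a slope of roughly 7/18. If the points bend away from that line as the 37 °C values level off, and your hits sit in the bend, it's saturation. Look at their endpoint counts too. A handful of reads means deeper sequencing may help, while a plateau at healthy counts suggests escapers or background, which it won't fix.

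With the existing data, fit a robust smooth curve through that plot and score genes by how consistently their guides depart from it, relative to the scatter among similarly depleted guides. For a formal test, estimate each strain's doublings as n = m + log2((x + 0.5)/b), where m is culture doublings, and x and b are induced and mean uninduced counts per million. Align n across all induced samples with limma's cyclic LOESS, then rebuild counts as b × 2^(n − m), rescaled to the original totals and rounded. Test the temperature by induction interaction in DESeq2, coding induction as yes or no if the replotted slope is near one, or as doublings if near 7/18.

Either approach can erase a real global difference. Call guides at the floor unresolved, and use weaker guides against the same genes where you have them. Some ribosome assembly defects really are cold sensitive, so genes such as deaD and rbfA are useful checks on the new ranking.

The cleanest fix is to compare at equal doublings. If you saved a 37 °C pellet from a dilution near seven doublings, sequence that. Otherwise, repeat with samples at about four, seven and ten doublings at each temperature, and fit slopes only over the range where guides are still falling. Then test a few of the new hits individually, comparing growth rates with a control strain at each temperature.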